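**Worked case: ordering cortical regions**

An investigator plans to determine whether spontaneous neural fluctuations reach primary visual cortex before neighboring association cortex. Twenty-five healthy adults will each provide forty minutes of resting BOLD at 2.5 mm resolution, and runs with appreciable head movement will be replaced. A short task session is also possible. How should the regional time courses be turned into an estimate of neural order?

Movement, the familiar threat, is handled by replacing affected runs. The harder problem is that the events will be timed indirectly, through a different converter at each site. An observed interval then equals the true interval plus the difference between converters, and the second term can swamp the first.

Here the converters are regional vascular beds. Association cortex tends to respond later than primary cortex, so plain cross-correlation is likely to favor a primary-first sequence even if the neurons fluctuate together.

A cortical lag near one second most likely reflects local hemodynamic response timing, with blood arrival contributing less. Because network signals carry similar delays, regressing out the global signal is insufficient, even with voxelwise shifts. Reports from different laboratories conflict, so the analysis should include its own test.

First, filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best shift within ±6 seconds against the gray matter mean. Retain peak correlations above about 0.3, checking that threshold against an autocorrelation-adjusted null. Next, present a wide-field checkerboard, 6 seconds on and 24 off, and map lags against the activated region's mean. Correlate the centered maps and test the Fisher-transformed values across participants. Agreement would mean that nearly synchronous input can reproduce the resting order. Finally, shift each voxel's series to cancel its global lag before estimating neural order, and report the correction as approximate, since the global signal may itself be partly neural.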